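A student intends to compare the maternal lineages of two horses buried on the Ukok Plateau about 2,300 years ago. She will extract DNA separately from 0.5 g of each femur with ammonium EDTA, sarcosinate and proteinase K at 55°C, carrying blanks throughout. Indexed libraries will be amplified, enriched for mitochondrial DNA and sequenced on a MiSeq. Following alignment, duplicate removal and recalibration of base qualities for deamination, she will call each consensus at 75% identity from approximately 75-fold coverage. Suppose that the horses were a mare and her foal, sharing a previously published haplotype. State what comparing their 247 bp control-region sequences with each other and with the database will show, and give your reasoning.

We begin with inheritance. A foal gets its mitochondria from its mother, and a new mutation within 247 bp in one generation is very unlikely. The true sequences should therefore match, and we need only ask whether the method could make them look different.

Could deamination create a false variant? It turns some cytosines into apparent thymines, giving C-to-T or G-to-A changes, mostly near fragment ends. But with duplicates removed, we have about 75 independent molecules per position, with differing ends. A wrong call at the 75% threshold needs roughly 56 of them to share the error, and even an ambiguous call needs about 19 dissenting reads. We would expect only a few damaged reads at a typical site, especially in bone from such a cold place, and recalibration reduces their weight further.

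Could nuclear copies of mitochondrial DNA or contaminating horse DNA take over? They would also need to supply a large share of the reads. True mitochondrial molecules normally far outnumber nuclear copies, while separate extractions and blanks guard against laboratory contamination, so neither is likely to alter the consensus.

We therefore expect the two 247 bp sequences to be identical to each other and to match the published haplotype exactly, with no new variants. That supports a shared maternal lineage and is consistent with a mare and her foal. It would not by itself prove that relationship, because many horses that are not close relatives share the same short control-region haplotype.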